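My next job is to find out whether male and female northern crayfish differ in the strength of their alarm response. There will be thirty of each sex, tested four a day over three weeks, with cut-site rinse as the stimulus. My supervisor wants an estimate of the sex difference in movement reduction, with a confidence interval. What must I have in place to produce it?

Each data point comes from timing a crayfish's movement, adding rinse and timing it again, so it reflects the cue as well as the animal. Ordinarily that would mean fifteen donors for fifteen days, on the assumption that cue can't be frozen. But this rinse stays active for around a month at −20°C, even when diluted afterwards to one donor per 10 L.

I can therefore pool two male and two female donors, at 100 mL of rinse each, then filter and freeze daily portions right away. Each day I'll dilute one a hundredfold and add 20 mL per 10 L within 3.5 hours, testing two animals of each sex.

What holds in one lab doesn't always hold in another, and weak cue could hide a sex difference. Beforehand, I'll compare changes from baseline under three-week-old rinse, equally diluted fresh rinse and water, with food odour before both periods. If thawed rinse underperforms, I'll dilute less or use fresh. If it equals fresh and exceeds water, both sexes get the frozen pool.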